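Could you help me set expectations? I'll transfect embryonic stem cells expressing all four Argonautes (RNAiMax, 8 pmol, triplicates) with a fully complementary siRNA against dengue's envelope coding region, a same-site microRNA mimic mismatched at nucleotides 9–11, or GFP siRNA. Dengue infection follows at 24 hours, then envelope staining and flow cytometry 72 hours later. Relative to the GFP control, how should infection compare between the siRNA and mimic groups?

I start with what each duplex can do once loaded. The fully complementary guide lets Ago2 cut opposite nucleotides 10 and 11. Dengue's genome is also its only mRNA, so one cut disables an incoming copy, and the complex can then move on to another. With a 24-hour head start, it should be ready before viral RNA becomes sheltered in replication membranes. Mismatches at 9–11 largely abolish cutting, so the mimic has to stay bound and repress translation or promote decay. All four Argonautes can do that, but a single site usually gives a modest effect.

I wonder whether the coding-region target handicaps the mimic further. It probably does, because translating ribosomes can dislodge bound Argonaute, which matters more for sustained repression than for a single cut. Extensive pairing on both sides of the mismatches may preserve some activity, so I wouldn't assume the mimic is inert. In any case, this handicap widens the expected gap and leaves the ranking intact. It does mean that a weak result here wouldn't tell me how a mimic would perform at a 3′ untranslated site.

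Could 72 hours of viral spread and cell division erase the difference? The guides would have to fade early, or infection would have to approach its ceiling in every group. Loaded siRNAs generally work for several days, and blocking the first round delays later ones, so I expect some erosion at most.

I would therefore expect the lowest percentage of envelope-positive cells with the fully complementary siRNA, roughly a severalfold reduction from the GFP control if the site is accessible. The mimic group should be clearly more infected than the siRNA group, with a modest reduction at best and possibly little difference from GFP.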